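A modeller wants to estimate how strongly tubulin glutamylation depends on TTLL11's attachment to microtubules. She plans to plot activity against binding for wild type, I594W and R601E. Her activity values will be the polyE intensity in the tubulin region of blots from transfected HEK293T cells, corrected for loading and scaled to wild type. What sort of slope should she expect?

Regional intensity equals T + M, where T comes from α- and β-tubulin and M from an unidentified band between them. Both mutants lower T markedly, while M persists.

Writing wild-type tubulin signal as W, and treating M as constant for illustration, she would plot (T + M)/(W + M). Whenever T is below W, this exceeds the desired T/W. The mutants would sit too high, flattening the slope and understating the importance of binding.

She should locate each subunit with its own antibody, exclude M and fit T/W.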